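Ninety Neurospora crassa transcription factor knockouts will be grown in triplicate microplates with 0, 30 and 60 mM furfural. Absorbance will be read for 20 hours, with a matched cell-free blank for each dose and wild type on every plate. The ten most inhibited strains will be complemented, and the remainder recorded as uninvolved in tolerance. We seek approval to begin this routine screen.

Background absorbance from the medium needs no discussion, given the matched blanks. I would hold approval because eighty strains are to be ruled out by a single kind of observation. A method can be sound in what it detects and still be unable to exclude anything, if the trait has components that it does not register.

These wells register early growth in liquid. A Neurospora knockout can appear entirely normal there and yet be distinctly furfural-sensitive on agar. We know neither the reason nor the frequency, so the "uninvolved" list may contain real regulators.

The screen will be ready once exclusion no longer rests on optical density alone. Add triplicate agar tests of all ninety at the same doses, keeping 60 mM. Track radii for several days, separating the initial delay from the extension rate and normalising to untreated growth. Score germination and liquid lag separately too. Replace the top-ten rule with cutoffs from wild-type variation, keep every strain reproducibly sensitive in either format, and complement it in the format that revealed it.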